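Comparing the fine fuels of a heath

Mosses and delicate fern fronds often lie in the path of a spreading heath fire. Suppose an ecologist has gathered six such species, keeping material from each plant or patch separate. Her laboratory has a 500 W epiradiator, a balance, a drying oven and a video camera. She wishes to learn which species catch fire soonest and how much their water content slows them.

Begin by reducing the heat that reaches the sample: fix a 2-mm wire mesh about 1 cm above the disc and burn everything there. Tissue this thin can flame the moment it touches the disc itself. All species then score nearly zero, and neither replication nor faster filming is likely to separate them.

Next, measure the temperature at the unloaded mesh with a thermocouple. Start at 370–400 °C, with a steady vertical airflow of 0.1 m/s. Prepare 0.2 g samples cut into 2-cm lengths. Less material may fail to light, while more allows pile height to influence the result.

These conditions give grasses delays of roughly 1–4 s, but the evidence is narrow and mosses may behave differently. Run a pilot with the thinnest, driest material and the thickest, wettest. The former should take many frames to ignite, clearly longer than placement takes, and the latter must still flame. Move the mesh up if ignition is immediate or down if samples merely smoulder. Then leave it fixed, and choose the number of replicates from the pilot variance.

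Divide each collection in two. Keep one half sealed and test it within 48 hours. Weigh the other, dry it at 70 °C for at least 48 hours, and reweigh it before testing. Film every run, starting with 25 frames per second, and calculate as follows.

Delay = frames from placement to first flame / frame rate.

Moisture content = (fresh mass − dry mass) / dry mass.

Moisture effect = fresh delay − dry delay.

Finally, confirm that delays are not crowded against the timing limit. An overall species difference does not establish a strict order, and fresh rankings may mostly reflect wetness at collection. Published values are comparable only if sample position, temperature and ignition source match. Learning how intact plants burn still requires whole-plant tests.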